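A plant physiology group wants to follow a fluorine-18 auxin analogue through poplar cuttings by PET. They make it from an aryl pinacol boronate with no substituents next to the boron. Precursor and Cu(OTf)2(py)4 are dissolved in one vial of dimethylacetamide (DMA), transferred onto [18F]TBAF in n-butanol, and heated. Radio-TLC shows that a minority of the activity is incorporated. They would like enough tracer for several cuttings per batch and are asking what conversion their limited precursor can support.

The telling detail is the shared vial, which means copper never meets fluoride without boronate present.

Radio-TLC conversion is product activity divided by total activity in the lane. To make product, copper must acquire both fluoride and the aryl group. Fluoride is present only in traces, while the boronate can also be lost to side reactions. Conversion therefore reflects how the reagents meet as well as how much is supplied. Giving copper and fluoride a head start can roughly double it at low loading. The suggested reason, still unproven, is that a copper–fluoride complex accepts the aryl group more easily. It follows that the group should change the order before spending more precursor.

1. Prepare two vials, one with 7 µmol boronate in 300 µL DMA and one with equimolar copper complex in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and take it up in 200 µL n-butanol. This gives a final alcohol:DMA ratio of 1:2, and much less alcohol lowers conversion.
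3. Add the copper alone and stir for 5 minutes at room temperature.
4. Introduce the boronate and stir at 110 °C for 10–15 minutes.
5. Cool, quench with 1 mL water, and measure conversion.
6. Verify identity by HPLC co-injection, and use an authentic standard to check separation from the protodeboronated arene, which might bind the same plant proteins.

Because the isotope decays during heating, usable product scales as conversion × 2^(−t/109.7), with t in minutes. The best heating time maximizes that quantity.

The advantage has not been established across substrates, and five minutes is simply a workable interval. The group should repeat both orders on their analogue. If the head start helps, they should retain it while reducing copper and boronate in step, stopping before conversion falls below what the cuttings require.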